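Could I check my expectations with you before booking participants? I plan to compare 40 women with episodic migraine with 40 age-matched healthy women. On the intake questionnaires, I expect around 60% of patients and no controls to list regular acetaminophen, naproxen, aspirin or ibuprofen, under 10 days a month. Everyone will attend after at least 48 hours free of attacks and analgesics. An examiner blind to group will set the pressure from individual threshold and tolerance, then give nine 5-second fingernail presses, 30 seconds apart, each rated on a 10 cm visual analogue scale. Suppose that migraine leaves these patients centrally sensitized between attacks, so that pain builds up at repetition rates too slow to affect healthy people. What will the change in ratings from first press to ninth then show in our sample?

Slowly repeated fingernail pressure was developed to probe sensitization in widespread pain, particularly fibromyalgia. It relies on healthy tissue at the test site, comparable starting pain with room to rise, and sensitization that reaches the hand. These patients should meet those conditions: migraine spares the nail bed, pressure is individually calibrated, and the proposed sensitization is central. Thirty-second gaps are also far longer than the roughly three seconds or less needed for ordinary wind-up.

Analgesic use is confined to patients, so it could masquerade as a migraine effect. To do so, however, it would have to change the slope across presses, since calibration largely absorbs shifts in overall sensitivity. After 48 hours, acetaminophen and ibuprofen are essentially cleared, and aspirin's lasting platelet effect has little relevance. Roughly a tenth of the naproxen may remain, which would, if anything, slightly dampen pain. Use on fewer than 10 days monthly is also well below the 15-day overuse threshold for these drugs, making drug-induced sensitization unlikely.

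Under the stated supposition, patients' ratings should climb from the first press to the ninth, while controls' ratings stay about level or fall slightly through habituation. The mean change should therefore be positive in patients and greater than in controls, with overlap between individuals. Booking can proceed as planned.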